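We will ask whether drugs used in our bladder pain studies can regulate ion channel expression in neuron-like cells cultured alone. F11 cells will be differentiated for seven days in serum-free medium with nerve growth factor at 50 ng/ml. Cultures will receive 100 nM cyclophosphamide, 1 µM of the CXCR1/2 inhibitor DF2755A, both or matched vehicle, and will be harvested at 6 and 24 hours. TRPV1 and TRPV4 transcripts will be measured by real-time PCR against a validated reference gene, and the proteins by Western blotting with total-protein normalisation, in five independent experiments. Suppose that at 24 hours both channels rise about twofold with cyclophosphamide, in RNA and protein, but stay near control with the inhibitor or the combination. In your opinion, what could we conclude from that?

F11 cells are a hybrid of sensory neurons and neuroblastoma, and they become more neuron-like on differentiation. Cultured alone, they report what a compound does without urothelium, immune cells or liver. Cyclophosphamide is a prodrug whose cytotoxic products, phosphoramide mustard and acrolein, arise mainly through hepatic cytochrome P450 activity, so little activation is expected in these dishes.

That bears on whether the changes could simply reflect dying cells. Killing by unactivated cyclophosphamide generally takes something like millimolar concentrations, roughly ten thousand times the dose here. Even complete conversion would yield only 100 nM of each product. The inhibitor is at a modest concentration and leaves expression near control on its own. Toxicity also fits poorly with both RNA and protein rising after normalisation, then returning to control when a second drug is added. It is not a credible explanation here.

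Provided the five experiments agree and the combination differs from cyclophosphamide alone, you could conclude that cyclophosphamide exposure roughly doubles TRPV1 and TRPV4 transcripts and protein by 24 hours, and that DF2755A prevents this without appreciably changing basal expression. The inhibitor's effect points to CXCR1/2 signalling within the culture, although the design does not identify the ligand or measure channel activity.

The answer to your question would therefore be yes. These drugs can regulate channel expression in neuron-like cells without other cell types, an effect separate from the acrolein-driven bladder injury seen in animals.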